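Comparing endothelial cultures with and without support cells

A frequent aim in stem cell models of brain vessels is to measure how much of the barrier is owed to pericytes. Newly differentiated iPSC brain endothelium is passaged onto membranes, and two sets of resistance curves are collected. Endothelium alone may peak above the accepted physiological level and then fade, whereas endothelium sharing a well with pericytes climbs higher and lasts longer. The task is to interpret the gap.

Such a gap may measure damage to the control. Passaging stresses these cells, and unless ROCK is inhibited while they attach, resistance can fall by roughly half. Pericytes can reverse the loss, producing an apparent doubling. Clearing the 1,500 Ω·cm² benchmark offers no protection, since weakened layers can clear it too.

Before assigning the gap to induction, repeat the experiment with four groups. Split one cell suspension, and seed half with 10 µM Y-27632, regardless of whether it was ever frozen. Exchange all medium for drug-free endothelial medium at 24 hours. Then expose half of each set to pericytes in the well beneath, at about 1:5 pericytes to endothelial cells. Record (resistance − blank) × area for seven days, in duplicate, across at least three differentiations.

If the inhibitor alone closes the gap and pericytes add nothing more, they were relieving plating stress. If they outperform a strong, durable control, enhancement is supported. How widely lines differ remains uncertain, so run these groups for each new line.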